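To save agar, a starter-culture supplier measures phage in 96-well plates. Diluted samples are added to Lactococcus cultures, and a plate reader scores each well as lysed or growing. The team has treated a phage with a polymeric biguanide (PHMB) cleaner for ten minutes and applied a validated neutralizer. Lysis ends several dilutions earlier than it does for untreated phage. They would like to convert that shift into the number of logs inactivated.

A well lyses when it receives at least one infectious unit. Let C be units per mL in the reaction, v the mL added per well, and d the dilution following a 50-fold quench. Random sampling gives a mean of Cvd/50 units per well, so the probability of lysis is:

p = 1 − exp(−Cvd/50).

Rearranging gives C = −50 ln(1 − p)/(vd).

Nothing here distinguishes a lone phage from a hundred stuck together. PHMB can cause such clumping, which could shift the endpoint two logs with every phage still infectious. A neutralizer control would pass regardless, having never exposed phage to active cleaner.

If destruction alone is at work, one C must fit every dilution, and C cannot grow with exposure. Clumps that come apart can break both predictions, so test both.

1. Treat at least 10⁷ infectious units per mL in 1% whey with water and several doses, including the label dose, on three independent occasions.
2. Quench samples beforehand and at 2, 10, 20 and 30 minutes, with uniform mixing and holding.
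3. Load n replicate wells per tenfold dilution, continuing beyond the first row expected to show no lysis.
4. Estimate C from each partly lysed row, using its lysed fraction as p.
5. Predict the other rows. Each should contain np lysed wells, with standard deviation √[np(1 − p)]. Watch for lysis persisting or returning at high dilution while phage-free wells grow normally.
6. Plot C against time, watching for rebounds beyond the water control's scatter.

Recurring failure of either prediction means inactivation is unquantifiable and aggregation is suspected. Quote the highest well-supported C from ten minutes onward as a floor on survival. Otherwise, quote log₁₀(control C/treated C) as a loss of infectious units, since stable clumps satisfy both predictions.

The supporting evidence is qualitative and rests mainly on plaque assays. Before claiming destruction, examine treated and untreated particles by electron microscopy.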